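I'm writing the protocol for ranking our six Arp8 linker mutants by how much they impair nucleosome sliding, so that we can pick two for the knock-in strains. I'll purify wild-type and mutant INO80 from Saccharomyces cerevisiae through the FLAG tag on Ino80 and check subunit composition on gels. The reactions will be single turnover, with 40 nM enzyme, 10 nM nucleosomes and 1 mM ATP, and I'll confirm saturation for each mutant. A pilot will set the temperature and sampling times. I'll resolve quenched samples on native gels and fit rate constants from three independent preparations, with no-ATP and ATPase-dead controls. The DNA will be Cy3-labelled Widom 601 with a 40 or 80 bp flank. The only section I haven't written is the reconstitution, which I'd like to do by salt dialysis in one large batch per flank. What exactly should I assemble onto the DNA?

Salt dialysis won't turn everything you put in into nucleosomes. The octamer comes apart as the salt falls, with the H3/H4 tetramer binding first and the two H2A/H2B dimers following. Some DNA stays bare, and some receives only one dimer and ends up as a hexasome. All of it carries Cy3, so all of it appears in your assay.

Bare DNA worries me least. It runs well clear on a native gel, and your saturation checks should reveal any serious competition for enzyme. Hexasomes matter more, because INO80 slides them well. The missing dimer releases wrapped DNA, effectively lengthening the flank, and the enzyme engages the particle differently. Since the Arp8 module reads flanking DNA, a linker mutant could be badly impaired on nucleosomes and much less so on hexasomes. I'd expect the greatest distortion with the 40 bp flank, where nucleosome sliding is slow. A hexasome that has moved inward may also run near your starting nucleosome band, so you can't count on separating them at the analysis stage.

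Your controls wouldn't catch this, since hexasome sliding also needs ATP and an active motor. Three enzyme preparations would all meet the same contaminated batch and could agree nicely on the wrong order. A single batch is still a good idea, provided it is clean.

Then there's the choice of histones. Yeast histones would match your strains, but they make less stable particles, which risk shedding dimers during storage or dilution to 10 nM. Would the sturdier Xenopus particle give the same ranking? Only if changing species scaled every mutant's rate alike, and we can't assume that. Yeast histones diverge appreciably from vertebrate ones, and INO80 grips the histones while it moves DNA around them. On a foreign octamer a different step could limit sliding, masking one linker defect or exaggerating another. Your controls would all look normal, and you might learn of it only after making the strains. Hexasomes can be removed by purification, whereas a species mismatch would remain in every measurement.

So assemble recombinant Saccharomyces cerevisiae H2A, H2B, H3 and H4, as one stock of gel-filtered octamer, onto 601 positioned at one end of each DNA. Run your temperature and timing pilot on this same material, since rates may differ from those on frog nucleosomes. Purify both batches away from hexasomes and free DNA, and confirm before each series that they still give a single nucleosome band after a mock incubation at 10 nM.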